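Is my baseline ever really untreated? I have been reading about paired recordings in rat brain slices, where pipettes can reveal far fewer neuronal connections than voltage imaging. Nucleotides escaping from the tips possibly silence synapses beforehand, so even the first trace may come from altered tissue.

Plant physiologists have a related worry, on thin evidence. In cold, bright conditions, probing leaves with intense flashes more than once an hour can inhibit photosynthesis, and the cold gets blamed. Both problems stay hidden unless some specimens escape the usual measurement.

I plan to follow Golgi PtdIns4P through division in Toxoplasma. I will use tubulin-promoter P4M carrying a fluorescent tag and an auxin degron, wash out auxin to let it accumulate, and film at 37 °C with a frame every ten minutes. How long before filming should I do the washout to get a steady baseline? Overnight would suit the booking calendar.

My waiting period is also an exposure, and a cell can settle into a steady state that the observing tool has imposed. P4M is my leaking pipette, and hours of accumulation are my repeated flashes. Unlike the botanist, I gain nothing here by spacing out frames, because binding continues in the dark.

About five hours after washout, P4M starts producing an apical knot of undersized vesicles loaded with dense granule cargo, probably by monopolising PtdIns4P. Division carries on. By morning I would be calling that knot the Golgi, and when P4M shifts to the real Golgi at division, I might describe normal lipid redistribution.

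I will therefore film with low levels of the weaker GOLPH3 instead. To set the schedule, I will fix samples across the intended filming window, bin them by fluorescence, note cell-cycle stage, and compare GRA3 cargo staining with probe-free parasites. Only times and brightnesses at which the two match will go into the movies.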